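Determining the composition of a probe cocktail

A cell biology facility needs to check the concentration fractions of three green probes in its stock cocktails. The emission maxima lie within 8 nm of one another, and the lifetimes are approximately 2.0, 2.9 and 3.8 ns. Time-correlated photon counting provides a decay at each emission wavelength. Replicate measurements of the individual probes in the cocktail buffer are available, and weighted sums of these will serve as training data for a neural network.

For such probes, remove dim channels and scale each remaining decay to unit height. A single factor for the whole matrix preserves minor spectral distinctions that are dependable in calculated sums but may be altered in actual cocktails. A network relying on them can miss a minor probe almost entirely while passing synthetic validation.

1. Correct for background and retain 10 ns from each decay's peak.
2. Obtain P_k by dividing each exposure-matched reference by its concentration.
3. Calculate M = Σ f_k P_k throughout the composition range, drawing on different replicates. Summation must precede channel scaling to keep the labels valid.
4. Define one mask that rejects weak channels with poorly reproducible lifetimes.
5. Calculate X(λ,t) = M(λ,t)/A(λ), where A is a smooth polynomial fitted to the channel peaks of that particular matrix.
6. Supply flattened X to the network, masking and scaling measured cocktails in the same way.

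The benefit has not been established across instruments or probe sets. Confirm it locally by evaluating both normalizations on cocktails prepared to known proportions.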